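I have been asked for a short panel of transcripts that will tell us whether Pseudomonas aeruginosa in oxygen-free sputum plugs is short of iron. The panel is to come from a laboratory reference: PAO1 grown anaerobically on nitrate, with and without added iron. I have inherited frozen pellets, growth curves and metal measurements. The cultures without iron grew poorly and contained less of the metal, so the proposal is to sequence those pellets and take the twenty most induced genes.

My panel will only work if the reference cells were mounting a starvation response, and neither poor growth nor low cellular iron shows that. On nitrate, omitting iron nearly arrests growth while barely inducing the PrrF small RNAs or pvdS. I could end up selecting twenty markers of stalled growth.

Adding the Fe(II)-binding protein calprotectin to replete medium permits growth and induces both by tens of times or more. The likely, unproven reason is that it leaves some iron obtainable for nitrate respiration, so harsher depletion is unlikely to help. I will rebuild the reference.

1. I will give both arms defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese and 0.1 µM each of copper and nickel, plus 1 mM calcium for tight metal binding.
2. I will exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0, and calculate heterodimer molarity as A280/18,450 for a 1 cm path. One arm gets 10 µM and the other gets equal buffer.
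3. I will inoculate at OD600 0.05 from metal-replete precultures into stoppered, acid-washed glass vials purged of oxygen, then harvest after about 8 hours at 37°C.
4. Before sequencing, I will require continued growth with induced PrrF, feoB and phuR. Raised nirS or hemN relative to aerobic cultures will confirm anaerobiosis.

Results from other labs are mixed, so I should first pilot 0, 10 and 20 µM, keeping the lowest dose that induces PrrF while viable counts still rise.

When choosing genes, I will avoid pvdA and antR, which can mislead anaerobically. Calprotectin also binds zinc, manganese and nickel, so I will monitor znuA and mntH2 and will not label every induced gene an iron marker. The panel will still need validation in sputum.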